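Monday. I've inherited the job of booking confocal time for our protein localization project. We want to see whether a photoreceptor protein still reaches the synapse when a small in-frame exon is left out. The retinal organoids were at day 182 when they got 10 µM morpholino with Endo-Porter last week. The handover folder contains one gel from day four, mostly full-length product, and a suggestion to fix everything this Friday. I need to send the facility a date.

What would I be imaging on Friday? Mostly normal protein, I suspect, so normal localization would tell me nothing. Hurrying would make sense in a growing monolayer, where the effect wears off. These cells are largely postmitotic, and skipping may well still be gathering pace at week four.

Left alone, they might reach a third or so by then. With weekly top-ups I could hope for more than half, which is better for staining. So I'll redose at 10 µM on days 7, 14 and 21, do likewise for the control oligo wells, note the feeds, and fix on day 28. Could I save time with more oligo? Toxicity sets in around 25 µM, so that comes last.

I'm leaning on thin evidence, so I'll take RNA weekly and plot 100 × skipped / (skipped + full-length). If it's low but rising, I'll postpone fixation. I also need a protein blot and an all-isoform knockdown, in case dim synapses just mean less protein.

I'll request the microscope for week five.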